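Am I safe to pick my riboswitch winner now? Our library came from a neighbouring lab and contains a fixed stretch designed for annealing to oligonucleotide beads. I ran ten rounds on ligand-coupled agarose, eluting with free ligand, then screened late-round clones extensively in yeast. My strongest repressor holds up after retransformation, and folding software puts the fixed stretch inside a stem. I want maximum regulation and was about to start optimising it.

Yes, go ahead. A buried docking stretch causes trouble when selection requires RNA to hybridise to a capture oligonucleotide. Such folds are then depleted, and you need a separate column selection to give them a chance. Your rounds were all on ligand agarose, so that stretch never had to dock and these folds suffered no such penalty. There is no loss of that kind to repair. Confirm dose dependence and specificity, then vary the closing stem's length and stability, keeping the version with the greatest normalised repression and adequate expression without ligand.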